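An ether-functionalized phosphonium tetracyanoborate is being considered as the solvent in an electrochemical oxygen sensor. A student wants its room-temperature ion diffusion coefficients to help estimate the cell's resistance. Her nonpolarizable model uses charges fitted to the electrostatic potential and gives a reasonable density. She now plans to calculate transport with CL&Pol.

**Should she keep her anion charges?**

No. Once polarized, CHELPG tetracyanoborate can aggregate, making diffusion roughly four to seven times too slow despite reasonable nonpolarizable behavior.

**What should she do instead?**

She should calculate atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn, average equivalent atoms, keep the total at −1 and then add Drudes. She should scale only cation–anion Lennard-Jones well depths, since scaling every pair greatly overestimates mobility.

**How can she tell whether it worked?**

Evidence is limited, so she should inspect anion–anion contacts and compare density and diffusion with measurements.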